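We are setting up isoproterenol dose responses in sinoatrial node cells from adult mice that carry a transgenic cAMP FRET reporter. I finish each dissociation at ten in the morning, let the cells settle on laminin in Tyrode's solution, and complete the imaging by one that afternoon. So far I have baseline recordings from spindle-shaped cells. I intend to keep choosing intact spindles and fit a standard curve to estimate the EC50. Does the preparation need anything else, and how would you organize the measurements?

Your preparation can stay as it is. Extra precautions matter when these cells are cultured for around 40 hours, usually to express a sensor. By then they shorten and round up, even in 10 mM butanedione monoxime, and the occasional well-preserved cell gives a misleading impression of the dish. In that setting, 20 µM (S)-nitro-blebbistatin protects length and spindle fraction, whereas about 6.5 µM plain blebbistatin loses some spindles and adds autofluorescence. Findings are not uniform across labs, so check random whole fields before and after culture if you ever take that route.

Your mice already express the reporter, and you finish within three hours. There is no prolonged culture to protect against, and selecting intact spindles is normal quality control.

1. Write down your acceptance criteria, such as spindle shape, firm attachment and adequate reporter signal, and apply them before seeing any response.
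2. Perfuse with Tyrode's solution at a constant temperature, and record both emission channels until the baseline is stable.
3. Apply freshly prepared isoproterenol in increasing concentrations, waiting for a plateau each time and ending with a saturating dose.
4. Run some cells with vehicle alone for the same duration to assess drift and bleaching.
5. Subtract background, correct for bleed-through, and calculate the emission ratio R. Express each response as (R − baseline R) / (saturated R − baseline R).
6. Fit response = C^n / (EC50^n + C^n), where C is the isoproterenol concentration and n is the Hill coefficient. Check that your doses cover both ends of the curve.
7. Summarize log EC50 for each mouse, then calculate the mean and confidence interval across mice, since cells from one animal are not independent replicates.

Report the result as the isoproterenol sensitivity of freshly isolated, spindle-shaped cells.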